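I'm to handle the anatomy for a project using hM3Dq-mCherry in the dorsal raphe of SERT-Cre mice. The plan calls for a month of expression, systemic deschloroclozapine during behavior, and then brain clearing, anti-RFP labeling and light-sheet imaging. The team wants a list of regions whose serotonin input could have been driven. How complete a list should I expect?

Although we'll image the entire brain, we'll be detecting a single receptor. Mapping one component of a cell recovers only the places where it is abundant enough to see. Raphe axons poor in hM3Dq would drop out, while still conducting spikes that the drug provokes at their origin. My list would run short and make the stimulation seem more focused than it was.

The related hM4Di-mCherry can underrepresent ventral tegmental projections relative to free mCherry, antibody notwithstanding, probably because of protein sorting. With another receptor and cell type, I can only suspect the same.

To find out, I'll ask for a pilot co-expressing Cre-dependent cytosolic GFP. After verifying that both labels occupy the same cell bodies, I'll compare them target by target. Agreement would support the receptor-based list. Any region with GFP axons and little mCherry gets added as potentially driven.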